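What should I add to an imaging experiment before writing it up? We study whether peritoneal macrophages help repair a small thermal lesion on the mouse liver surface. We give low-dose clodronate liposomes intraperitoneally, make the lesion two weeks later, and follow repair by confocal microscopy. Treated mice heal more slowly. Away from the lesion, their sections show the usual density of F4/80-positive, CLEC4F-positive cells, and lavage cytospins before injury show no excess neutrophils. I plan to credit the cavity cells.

Add a 24-hour tissue collection and a TIM4 channel, and test rescue before crediting the cavity cells. Intraperitoneal liposomes reach the blood through lymph, and even low doses kill most Kupffer cells. Their monocyte-derived successors come to display both of your markers, so a repopulated liver can look untouched. Quiet cytospins cannot show that the drug stayed in the abdomen.

For the repeat, use 0.0625 mg per adult mouse by diluting 12.5 µl of a 5 mg/ml suspension to 250 µl in PBS. That limits inflammation, but you should still expect liver depletion.

Examine liver, omentum and lavage from both groups one day after injection, when you would make the lesion, and at the final imaging session. The earliest sections matter most because they catch the gap before it fills.

Segment liver macrophages without using TIM4, then report their density and the proportion that stain for it. Ordinary density with fewer TIM4-positive cells indicates replacement. If you confirm by flow, use an F4/80-high, CD11b-intermediate gate. In omental whole mounts, classify macrophages by CD102 first, since that subset normally holds most of the TIM4-positive cells.

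For longer follow-up, establish origin with fate mapping or shielded marrow chimeras, because newcomers can eventually turn on TIM4.

Then give depleted mice 100,000–200,000 purified cavity macrophages from congenic donors on day eight, and ask whether repair recovers. Image the donor marker too, as these cells can settle in the omentum after depletion. Without an independent test like this, your claim should be that depleting macrophages across several tissues slows repair.

The evidence covers few conditions and is indirect for the omentum, so let your own sections establish the extent of loss. Whether new Kupffer cells affect healing is unresolved, as is whether reducing the dose further would protect the liver.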